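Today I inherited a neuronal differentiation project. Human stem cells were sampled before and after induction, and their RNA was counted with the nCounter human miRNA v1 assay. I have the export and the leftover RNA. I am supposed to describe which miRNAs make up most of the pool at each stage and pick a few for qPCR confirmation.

Picking only from the top counts would hide anything the assay missed. I expect miR-124 in neurons, and v1 can overlook it even when it dominates, so it goes on my plate. I'll add two anchor miRNAs that both platforms measure well.

If its panel reading has failed, I'll calculate normalized anchor counts × 2^(anchor Cq − miR-124 Cq) for each sample, average over anchors, substitute that value and recompute all shares. I'll label it an approximate, qPCR-derived figure and see whether either anchor alone gives the same ranking.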